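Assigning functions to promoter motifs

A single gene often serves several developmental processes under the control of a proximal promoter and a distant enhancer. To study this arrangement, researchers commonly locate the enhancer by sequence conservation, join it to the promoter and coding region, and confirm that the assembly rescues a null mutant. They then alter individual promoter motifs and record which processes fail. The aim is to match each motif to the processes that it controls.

Keep generous native flanks around the enhancer. A closely trimmed core may rescue so marginally that a dispensable motif appears essential. Compare a short fragment with one spanning several kilobases, score every process separately, and introduce mutations into whichever construct best matches wild type throughout.

For Lotus NIN, use about 5 kb around the cytokinin-element core. It rescues better than 1 kb and preserves nodule formation when the Cyclops-binding element is mutated, although root hair infection threads disappear. With 1 kb, both are lost. This size is supported only at that locus, so test lengths elsewhere.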